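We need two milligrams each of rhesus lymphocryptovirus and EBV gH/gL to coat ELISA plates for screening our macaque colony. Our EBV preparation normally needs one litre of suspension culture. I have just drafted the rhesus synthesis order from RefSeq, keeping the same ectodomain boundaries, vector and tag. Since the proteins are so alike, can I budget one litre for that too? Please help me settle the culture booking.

Change the order before booking. RefSeq rhesus gH contains a probable assembly error near residue 614 that keeps the frame open but eliminates a cysteine and severely depresses expression, so one litre would probably fall well short. Close similarity and matched constructs cannot predict yield from an unchecked reference. Compare every residue with the independent long-read sequence of that strain and several homologues, then order the resequenced version. Even that may not match EBV, so run a small pilot with gL and divide two milligrams by your measured yield per litre.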